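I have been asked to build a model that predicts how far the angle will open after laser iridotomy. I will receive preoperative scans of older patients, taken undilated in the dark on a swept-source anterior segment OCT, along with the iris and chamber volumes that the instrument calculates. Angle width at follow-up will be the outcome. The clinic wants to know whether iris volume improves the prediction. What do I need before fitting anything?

I need a predictor I can trust. The CASIA SS-1000 with software V.7J.8 clips the iris root and often the pupil margin, even in sharp images, leaving iris volume about 7-10% under expert tracing on average. Chamber volume runs only about 1% high. Pigment may dim the borders too much for the software.

What worries me most is how unevenly the loss falls across eyes. My model depends on differences between patients, and adding a constant would only shift its intercept.

So I will look up the scanner and version first. If they match, I will edit every radial slice, carrying the iris out to the ciliary body and in to the pupil margin, putting the recess at the angle's apex, and repairing stray posterior iris and anterior lens lines. Then I will recalculate both volumes.

For another system, or for eyes with iridotrabecular contact, I will inspect those borders and have two readers separately edit about ten eyes spanning narrow and wide angles. If their edits are large enough to affect prediction and clearly exceed their disagreement, the whole set gets edited before I fit the model.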